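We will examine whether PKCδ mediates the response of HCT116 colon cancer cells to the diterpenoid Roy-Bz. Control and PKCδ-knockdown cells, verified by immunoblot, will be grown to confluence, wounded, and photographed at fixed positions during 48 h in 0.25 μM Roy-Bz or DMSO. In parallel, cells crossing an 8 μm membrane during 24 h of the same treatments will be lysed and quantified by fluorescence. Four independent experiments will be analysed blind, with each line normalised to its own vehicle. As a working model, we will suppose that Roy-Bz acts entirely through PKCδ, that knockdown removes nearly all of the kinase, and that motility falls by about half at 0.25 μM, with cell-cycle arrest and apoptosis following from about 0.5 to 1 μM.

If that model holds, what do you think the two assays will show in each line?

Roy-Bz is a PKCδ activator, so removing the kinase should remove the drug's effect on motility. Three things could complicate that prediction.

Dead or arrested cells would leave fewer to fill the wound or cross the membrane, mimicking slower migration. To account for a halving, however, the loss would have to be substantial, and the model places arrest and apoptosis at two to four times the working dose. Slight growth slowing could add to the wound effect by 48 h, but should contribute less over the 24 h membrane assay. A parallel viable-cell count would confirm this.

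Residual kinase could preserve some response in the knockdown line. With nearly complete depletion and a dose giving only partial inhibition, there is little reason to expect enough signalling to sustain much of the effect.

Knockdown could also alter basal motility. Normalising each line to its own vehicle handles this unless the cells barely move or their wounds close before measurement, both of which would be evident in the raw data.

If the model holds, treated control cells should close their wounds at roughly half the vehicle rate and give roughly half the vehicle fluorescence in the membrane assay. The wound difference may be somewhat smaller or larger, because proliferation also contributes to closure. Treated knockdown cells should remain near 100% of their own vehicle in both assays, with at most slight inhibition. That contrast would support PKCδ-dependent inhibition of migration by Roy-Bz.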